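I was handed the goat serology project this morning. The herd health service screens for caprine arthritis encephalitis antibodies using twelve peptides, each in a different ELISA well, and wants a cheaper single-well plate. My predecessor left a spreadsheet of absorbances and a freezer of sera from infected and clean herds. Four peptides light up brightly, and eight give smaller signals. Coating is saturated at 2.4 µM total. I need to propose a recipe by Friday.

My first impulse is to use everything that catches an extra goat. But the spreadsheet describes surfaces where every neighbor was the same peptide. With twelve together, a neighbor matches about one time in twelve, and an antibody hanging on by one arm washes off more easily. That explanation is unproven, yet I should expect most goats to read below their best single well, however much spare antigen there is.

So strength is what I care about most. Bright peptides can afford some fading, whereas a panel leaning on moderate ones might shed twenty points of sensitivity or more.

First I'll sort the peptides by brightness and by how many goats respond, discounting borderline calls. If the bright four hold up, and preferably span several proteins, my starting recipe is 0.6 µM of each.

Can I assume four is few enough to be safe? No, because labs get conflicting results with small mixtures, and I'm borrowing expectations from human serology. I'll plate candidate mixtures alongside their members, using the same sera, conjugate and substrate. I need faint responders and goats that recognize only one peptide in that set. Each serum gets its own peptide-free blank subtracted, and each mixture gets a fresh cutoff from clean herds, since the old ones may be too low.

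Then I'll work out retention for each goat, meaning mixed signal over highest individual signal, with a separate estimate for faint responders. Dividing the mixture's cutoff by typical retention tells me how high an animal's best reading must be to stay detectable.

Only then will I try a fifth peptide, at 0.48 µM each. It stays if it rescues more infected goats than it costs at the same specificity.

Finally, I'll use untouched sera to compare my recipe with the twelve wells and the best lone peptide. Friday's proposal will say that if we miss too many animals, we keep separate wells or hunt for stronger epitopes.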